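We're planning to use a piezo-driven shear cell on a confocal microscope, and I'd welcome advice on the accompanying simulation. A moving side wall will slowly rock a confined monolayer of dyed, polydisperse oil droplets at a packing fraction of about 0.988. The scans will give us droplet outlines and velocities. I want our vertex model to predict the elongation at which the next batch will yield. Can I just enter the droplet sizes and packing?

You also need to calibrate when droplets trade neighbors. The conventional rule waits until adjacent junctions touch, and in layers like yours it misses the yield elongation despite following its trend with packing. Contacts possibly collapse sooner, though that has yet to be measured directly.

From your scans, plot the proportion of shear absorbed by droplet deformation against elongation along the shear, and read off yield at 0.5. Then match that value by adjusting α in the swap length ℓ = α√((1−φ)/ρ), with your measured packing fraction φ and droplets per unit area ρ. Expect the fit to favor about twice the conventional 2.

Is this certain to work? No. Fitting improves agreement with the data you fit, but it can mask unrelated errors, and its accuracy on another batch is an open question. Simulations also start failing at ℓ√ρ = 0.3, which limits you to α of about 2.7.

Calibrate below that ceiling, test on a batch you left out, and rely on the predictions only if they agree.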